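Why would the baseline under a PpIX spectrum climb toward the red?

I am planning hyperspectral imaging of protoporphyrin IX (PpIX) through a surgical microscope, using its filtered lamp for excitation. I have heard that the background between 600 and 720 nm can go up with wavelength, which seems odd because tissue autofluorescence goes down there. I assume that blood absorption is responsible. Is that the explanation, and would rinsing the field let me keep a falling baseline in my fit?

It can rise, as it does at times on the Zeiss Pentero with Blue 400, but the reason is unsettled. White light leaking through the excitation filters is a likely cause; blood, room light or detector response could also contribute. So don't rely on rinsing. A falling-only baseline fits rising backgrounds poorly and probably underestimates weak PpIX.

Whatever the cause, fit PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60, allowing positive or negative b₁. Then, instead of applying a concentration cutoff, count a pixel as positive when its PpIX coefficient exceeds its own 99.99% confidence half-width.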